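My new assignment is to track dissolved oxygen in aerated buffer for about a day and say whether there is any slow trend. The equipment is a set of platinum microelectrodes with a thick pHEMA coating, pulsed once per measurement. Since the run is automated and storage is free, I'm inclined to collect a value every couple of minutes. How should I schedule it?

Extra points do have a price here. Pulsing this kind of electrode every 2 minutes in air-saturated buffer enlarges its signal by about two thirds within a day, and I would mistake that for an oxygen trend. Spacing the pulses an hour apart makes the drift around twenty times smaller. Thinning the data afterwards won't do it, because the pulses will already have been applied. I want the longest gap my question permits, and a slow trend needs no fine detail. I'll give the electrodes a day's soak in phosphate-buffered saline and schedule one measurement an hour.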